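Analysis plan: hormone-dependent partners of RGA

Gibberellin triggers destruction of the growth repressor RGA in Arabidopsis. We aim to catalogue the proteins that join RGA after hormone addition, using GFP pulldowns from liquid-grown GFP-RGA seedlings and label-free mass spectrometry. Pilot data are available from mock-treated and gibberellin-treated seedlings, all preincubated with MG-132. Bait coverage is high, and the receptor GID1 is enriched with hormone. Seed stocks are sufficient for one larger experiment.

The primary comparison will be a brief gibberellin treatment against mock treatment, both without MG-132. Blocking the proteasome can strengthen one association while weakening another, so good RGA and GID1 recovery does not show that the pilot captured other partners. Having the drug in both groups is no safeguard, since it may suppress the hormone response itself.

We will first blot pulldowns for RGA and GID1 across a drug-free time course, then select an early point with detectable binding and adequate bait. Partial RGA loss will be offset with more seedlings. Hormone-treated plants expressing GFP alone will define background. If material allows, mock and hormone groups with MG-132 will run alongside, because some partners benefit from it.

For each protein and replicate, we will calculate (partner intensity − background) / precipitated RGA intensity and compare treatments.

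Candidates missing from the pilot will be labelled "undetected in proteasome-inhibited seedlings" until tested in parallel with and without the drug. Evidence for this interference is thin and comes from human cells, so that comparison will establish whether it matters here.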